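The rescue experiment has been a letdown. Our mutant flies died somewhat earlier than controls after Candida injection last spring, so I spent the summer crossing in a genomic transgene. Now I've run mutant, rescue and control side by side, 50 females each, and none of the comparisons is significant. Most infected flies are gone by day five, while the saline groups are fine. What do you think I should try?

I'd lower the Candida dose and re-establish the mutant phenotype first. Since mutant and control didn't differ in this run, the rescue hasn't really been tested, and your transgene may be fine.

There are three likely explanations, in this order:

- The infection is too harsh to resolve a modest difference. With most flies dead by day five, the curves have little room to separate. Try your current dose and 3, 10 and 30-fold dilutions on about 30 mutants and 30 controls each, scoring twice daily. Aim for a control median of eight to ten days. If you use 29°C, dropping to 25°C should also help.
- The experiment is too small. Fifty flies per group reliably detects only a hazard ratio of about 1.8 or more. Detecting 1.5 takes roughly 100 deaths per group, and 1.3 takes about 230. Plan for a smaller effect than last spring's, as first estimates tend to be generous.
- The original difference came from genetic background, or the stock has changed. Genotype the mutant and rescue lines now, and check that all three match in Wolbachia status.

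The dose pilot is the quickest way forward. If a gap opens at lower doses, fix that dose and run all three genotypes on three separate days, with 50 to 70 age-matched females each per day. Prepare the yeast identically, count it, and plate a few freshly injected flies to confirm delivery. Candida settles quickly, so resuspend before each needle load and alternate genotypes in small batches, or injection order can mask the effect.

Analyse with a Cox model stratified by day, with mutant versus control and rescue versus mutant as your planned comparisons. Ideally, use mutant siblings with and without the transgene so that their backgrounds match.

If no dose separates mutant from control, measure fungal load in individual flies at 24 and 48 hours, and test the allele over a deficiency or a second allele. If those are negative too, I'd put the spring result down to background or chance and move on.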